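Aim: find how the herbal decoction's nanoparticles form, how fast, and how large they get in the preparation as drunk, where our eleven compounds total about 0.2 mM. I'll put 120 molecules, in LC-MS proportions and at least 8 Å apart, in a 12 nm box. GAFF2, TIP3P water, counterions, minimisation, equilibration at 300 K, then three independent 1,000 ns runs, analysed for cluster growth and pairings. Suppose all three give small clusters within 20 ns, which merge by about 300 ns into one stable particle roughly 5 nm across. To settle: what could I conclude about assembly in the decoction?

Let's start with what is in the box. A 12 nm cube holds about 1.7 × 10⁻²¹ litres, so 120 molecules make roughly 115 mM, nearly 600 times the decoction's concentration. At 0.2 mM, this box would contain 0.2 molecules on average, and our 120 would need a box about 100 nm wide.

Does that merely speed things up? With a rough diffusion-limited rate constant of 5 × 10⁹ per molar per second, a molecule meets another every 2 ns in our box, but every microsecond in the drink. Now suppose a pair lasts 20 ns. In the box, it gains more partners before it separates, while in the drink it almost always falls apart first. Likewise, an illustrative association constant of 100 per molar gives extensive aggregation at 115 mM but only a few percent pairing at 0.2 mM. Concentration can therefore decide whether assembly happens at all and by which route, so we cannot simply multiply our times by 600.

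Next we ask what runs out. At roughly 0.5 nm³ each, 120 molecules occupy 60 nm³, which is a sphere about 5 nm across. Our particle stops growing because it has consumed the supply. A 100 nm particle would need around a million molecules. All three runs share that ceiling, so their agreement cannot validate the size.

We could conclude only that these compounds aggregate in this force field at about 115 mM, with some pairings worth testing. The cluster-merging pathway, the 20 and 300 ns times and the 5 nm diameter would not transfer to the decoction, whose particles may also form during cooling and involve polysaccharides or proteins. We should measure size and formation in the real preparation by light scattering through cooling and dilution, backed by cryo-electron microscopy, and analyse the separated particles by LC-MS. Simulation is better spent on association free energies, which can indicate which contacts survive at 0.2 mM.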